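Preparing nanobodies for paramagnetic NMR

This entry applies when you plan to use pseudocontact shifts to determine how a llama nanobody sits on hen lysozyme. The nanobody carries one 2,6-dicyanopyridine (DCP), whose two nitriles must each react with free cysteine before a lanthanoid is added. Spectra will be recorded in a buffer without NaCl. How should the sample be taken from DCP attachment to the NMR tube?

1. **Exchange into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl.** This removes unused reagent and supplies salt for the condensation. My own suspicion is that salt eases repulsion involving cysteine's carboxylate.
2. **Use 0.5 M cysteine and maintain the 300 mM NaCl.** This is the decisive step. A long wait is no substitute, since DCP-tagged GB1 in 10 mM cysteine picks up only one cysteine overnight with this salt, and none without it.
3. **Include 10 mM TCEP and correct the pH to 7.5.** TCEP keeps cystine from coming out of solution.
4. **Incubate at 50 µM protein and 25 °C for 30 minutes.** That suffices for essentially complete double addition on GB1, ERp29 and maltose binding protein, making it our default for new constructs.
5. **Check the intact mass against the DCP-nanobody.** An increase of 104 Da means one nitrile remains, whereas 208 Da means the tag is complete. Release the nanobody for exchange into NMR buffer and metal loading only when it shows the 208 Da increase.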